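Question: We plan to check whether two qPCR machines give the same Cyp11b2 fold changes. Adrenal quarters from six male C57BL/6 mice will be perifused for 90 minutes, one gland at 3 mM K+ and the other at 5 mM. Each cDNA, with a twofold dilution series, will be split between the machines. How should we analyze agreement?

Best answer: Isolated tissue from one kind of donor can lack a response that the whole animal shows, which spoils any experiment that needs the response. Your preparation is a known example. For unexplained reasons, this potassium step roughly doubles Cyp11b2 mRNA in female fragments without detectably raising it in male ones, so an induction assay calls for females.

Your question, though, is whether two machines agree about the same tube. They should agree whether or not the gland responded, and your dilutions supply known differences for them to measure.

Go ahead with the males. Check each machine's efficiency from the dilution slope, calculate each mouse's ΔΔCt on both, and plot the difference against the mean. Fold changes near 1.0 on both machines count as agreement.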